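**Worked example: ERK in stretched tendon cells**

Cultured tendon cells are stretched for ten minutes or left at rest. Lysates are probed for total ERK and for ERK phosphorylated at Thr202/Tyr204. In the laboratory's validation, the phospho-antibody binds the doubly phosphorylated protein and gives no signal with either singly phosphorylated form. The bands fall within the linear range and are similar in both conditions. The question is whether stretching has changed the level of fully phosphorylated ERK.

An antibody that binds several phosphorylation states reports their sum, which can stay constant while single and double forms move in opposite directions. Such a reagent calls for capturing the digested peptide and measuring each form by mass against a labelled partner. This antibody, however, has been shown to bind only the double form, so losing either phosphate removes the signal. Ordinary densitometry therefore answers the question. Divide phospho-ERK by total ERK and compare independent cultures. Similar ratios mean that stretching produced no detectable change at ten minutes.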